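Dear student,

Glance at a stained retinal organoid lacking the RB1 gene, and you might announce that its horizontal neurons are expanding. Plenty of dividing cells carry their marker, PROX1. Yet the neurons' share is shrinking, and abnormal cone precursors have taken to expressing the same protein.

Genome mapping has an equivalent. The protein MPP8 serves as a proxy for a silencing complex called HUSH, but also binds with other partners, so it can accumulate where HUSH is lost. Each measurement is accurate, while the name attached to it has stopped being reliable under new conditions.

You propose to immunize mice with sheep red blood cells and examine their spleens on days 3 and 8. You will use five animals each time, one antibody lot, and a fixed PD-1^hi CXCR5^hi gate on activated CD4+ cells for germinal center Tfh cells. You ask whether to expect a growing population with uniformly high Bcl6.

Like PROX1 and MPP8, your surface pair may have more than one bearer. On day 3 it could mark recently primed helpers, leading you to report GC-Tfh cells prematurely and to assign them an immature cell's Bcl6 level. Simply requiring Bcl6 positivity wouldn't help, since both stages express it.

I would tentatively expect Bcl6 to rise considerably within the gate. In influenza-draining nodes, its occupants can precede germinal centers and match intermediate PD-1+ CXCR5+ cells in Bcl6, with much higher levels coming as centers mature. Even that varies between labs, and your organ and antigen differ, so please check. On both days, compare mean Bcl6 intensity across naive, intermediate and high gates, count germinal center B cells, and section part of each spleen for GL7+ IgD-negative patches. Write "GC-Tfh" only where you find centers and Bcl6 distinctly above the intermediate level.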